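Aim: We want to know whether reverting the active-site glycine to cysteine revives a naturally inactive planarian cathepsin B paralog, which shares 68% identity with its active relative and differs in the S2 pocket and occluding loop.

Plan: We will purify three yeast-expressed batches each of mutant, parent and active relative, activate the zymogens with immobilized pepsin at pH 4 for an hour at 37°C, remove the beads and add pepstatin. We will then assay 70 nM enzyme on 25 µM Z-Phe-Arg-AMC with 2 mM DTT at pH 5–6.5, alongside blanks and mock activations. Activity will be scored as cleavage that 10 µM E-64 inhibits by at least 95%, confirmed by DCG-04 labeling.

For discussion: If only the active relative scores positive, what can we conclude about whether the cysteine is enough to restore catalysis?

Our three tests of activity all depend on much the same binding site. Z-Phe-Arg-AMC needs its phenylalanine to sit in the S2 pocket. E-64 reacts with the catalytic cysteine, but it first has to bind with its leucine in that pocket, and DCG-04 is built on the same recognition element. Since S2 is one of the places where our paralog differs, a revived enzyme could miss the substrate and the probe together. It could even cleave the substrate and still fail our score because E-64 inhibits it by less than 95%. E-64 tolerates many papain-family pockets, so this is only a risk, but a pocket freed from selection for catalysis may have drifted unusually far.

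The activation step could also treat the proteins differently. Pepsin can cut within a mature domain, and an altered occluding loop might offer it a new site. The propeptide it is meant to remove is itself an inhibitor and may remain bound after cleavage. Our active relative could finish clearing its own propeptide while a weakly revived mutant stays blocked, so the positive control does not establish that the mutant was properly activated.

Other worries look small. Bead removal, pepstatin and the controls deal with stray pepsin activity, and pepstatin should not appreciably inhibit a cysteine protease at ordinary concentrations. DTT should keep the new thiol reduced, our pH range is reasonable, and the parent controls for yeast contaminants. Three batches protect us against one bad preparation, although they would all share a binding or processing problem.

If only the relative scores positive, we can say with confidence that the cysteine did not restore detectable activity like the relative's under these conditions. We could not yet say that it fails to restore catalysis.

We should keep to that narrower reading and make two additions before claiming more. We should confirm by mass spectrometry that activation yields intact mature mutant without a surviving propeptide. We should also compare mutant and parent on a substrate offering many different cleavage sites, such as denatured casein, counting reproducible mutant-specific cleavage whether or not E-64 blocks it or DCG-04 labels the enzyme.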